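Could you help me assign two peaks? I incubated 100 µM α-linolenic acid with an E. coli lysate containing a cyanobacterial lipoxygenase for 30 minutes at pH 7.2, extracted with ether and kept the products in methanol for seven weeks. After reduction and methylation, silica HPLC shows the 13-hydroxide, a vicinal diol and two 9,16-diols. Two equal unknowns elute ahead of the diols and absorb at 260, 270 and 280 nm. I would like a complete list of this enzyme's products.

Most people would list both unknowns as enzyme products, reasoning that any epoxide would hydrolyze in seconds, as leukotriene A4 does. But the 15,16-epoxytriene from your substrate apparently outlasts such an incubation and ether extraction. Methanol then slowly opens it, without deliberate trapping, to equal amounts of two 9-methoxy-16-hydroxy diastereomers.

1. Collect both peaks and run GC/MS on the silylated methyl esters, since UV cannot distinguish adducts from diols. Adducts have a calculated mass of 410 and diols 468. After hydrogenation, expect a C9 fragment at m/z 201 rather than 259.
2. Repeat the incubation, extract with minimal acid, remove water and evaporate without heat.
3. Analyze one portion immediately, keeping methanol contact brief. Store a second in dry acetonitrile under argon at −80°C and a third in methanol.
4. If the pair grows only in methanol, report it as a solvent artifact and count it with the hydrolysis diols toward epoxide formation.

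The evidence for survival is indirect and acetonitrile storage is untested, so check the stored portion against the fresh one.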